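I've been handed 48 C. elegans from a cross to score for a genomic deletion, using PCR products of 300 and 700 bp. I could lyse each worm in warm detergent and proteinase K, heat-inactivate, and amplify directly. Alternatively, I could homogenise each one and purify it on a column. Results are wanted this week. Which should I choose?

The first route leaves a crude sample incubating, and unstabilised samples can consume the very thing being measured. Mouse blood on ice loses arginine like that, probably to an enzyme in the tube. In worms, this lysis degrades RNA without reducing its yield, probably through nucleases, so intact RNA calls for bead-milling with no digestion.

For that to hurt me, my template would have to be RNA. It is genomic DNA, which survives this treatment well enough for routine genotyping. Columns would only add cost and transfers.

I'll use the ordinary lysis, an hour at 60 °C and then 15 minutes at 95 °C, and put the lysate straight into PCR.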